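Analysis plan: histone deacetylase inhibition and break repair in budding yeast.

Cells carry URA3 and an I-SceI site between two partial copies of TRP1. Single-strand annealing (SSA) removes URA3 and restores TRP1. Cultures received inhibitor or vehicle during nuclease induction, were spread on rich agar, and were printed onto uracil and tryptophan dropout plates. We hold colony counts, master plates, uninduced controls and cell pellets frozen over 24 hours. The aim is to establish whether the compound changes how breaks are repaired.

Ura− Trp− colonies will remain unassigned until a sample from each treatment has been genotyped. Scoring them as end joining would assume that every restored TRP1 supports growth on the print. Cells can complete SSA and still fail there, possibly through slow outgrowth or marker silencing. SSA could then be undercounted by up to the whole class, equally in every replicate.

**Primary analysis.** We will pick at least 20 double negatives per treatment at random from the masters and sequence across the reporter, including parental and Trp+ controls. Complete TRP1 lacking the intervening segment will be called SSA. Only an observed end-joining junction will be called end joining. Samples that do not amplify will be listed as unresolved.

For each treatment, f is the proportion of tested double negatives with the SSA sequence, and:

SSA among survivors = (Ura− Trp+ count + f × Ura− Trp− count) / total count.

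We will correct for uninduced background and report an exact binomial interval for f. A unanimous sample of 20 would have a 95% lower limit of only about 83%, so claims about rare outcomes will require more clones.

**Kinetics.** The pellets will supply two qPCR series. One spans the I-SceI site and is referenced to an uncut locus to measure cleavage. The other spans the restored junction and is scaled to each treatment's 24-hour signal. They will be interpreted together, because scaling cannot remove a delay caused by slower cleavage.

**Interpretation.** Survival, timing and junction type are separate endpoints. Reduced survival with late but normal product will be described as inefficient or delayed SSA. Confirmed SSA clones will also be restreaked without tryptophan and incubated longer to look for recovery.

**Limits.** Support for this precaution is limited and comes from a different reporter. Our double negatives may be true end-joining products, and if sequencing shows this, we will retain the plate classification.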